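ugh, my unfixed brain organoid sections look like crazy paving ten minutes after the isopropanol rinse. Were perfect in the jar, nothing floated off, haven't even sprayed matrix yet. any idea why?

Most likely they cracked as the isopropanol evaporated. Surface tension pulls soft, unfixed tissue inward while the glass holds it in place, so it splits into plates, even with slow drying. Watch a spare dry under the microscope to confirm. Those cracks won't close, though the slides may still give coarse maps.

For the next batch, I'd try these:

1. Ask an electron microscopy facility about critical point drying, which avoids that surface tension. Go straight from pure isopropanol into the CO2 dryer, keeping the slide submerged so it never dries on the way. It may not save every organoid section, so compare cracking and signal with an air-dried neighbour first.
2. Meanwhile, cut thinner, around 8 to 10 µm, and vacuum dry for 20 minutes before rinsing, since thick, damp sections tend to crack more.
3. Use a short graded rinse, such as 30 seconds each in 70% and 95% alcohol, to soften the dehydration shock. If this and thinner sections stop the cracking, you can skip the dryer.

Dry one unrinsed section alongside. If that also cracks or looks lacy, suspect ice damage, and freeze the next organoids faster with excess medium removed.

If you're after lipids or small metabolites, skip both the alcohol and critical point drying, as they can extract them. Use unwashed sections, or for lipids, a few seconds in cold 50 mM ammonium formate.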